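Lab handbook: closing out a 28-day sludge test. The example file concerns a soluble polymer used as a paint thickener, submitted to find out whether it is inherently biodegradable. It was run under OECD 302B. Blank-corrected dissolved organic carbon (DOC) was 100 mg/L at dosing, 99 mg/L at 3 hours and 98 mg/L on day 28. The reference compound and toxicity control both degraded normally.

1. Look at whether DOC fell. A polymer's DOC loss needs confirming by oxygen uptake in the same bottles, because fragments can sorb after a clean 3-hour check. Here the carbon stayed dissolved, so sorption has inflated nothing.
2. Confirm the controls, since inactive or inhibited sludge also gives a flat curve. Both passed.
3. Calculate removal as usual: 100 × (1 − 98/99) is about 1%, which is effectively zero.
4. Report "no evidence of inherent biodegradability under these conditions". Oxygen measurements are unnecessary because there is no disappearance to explain.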